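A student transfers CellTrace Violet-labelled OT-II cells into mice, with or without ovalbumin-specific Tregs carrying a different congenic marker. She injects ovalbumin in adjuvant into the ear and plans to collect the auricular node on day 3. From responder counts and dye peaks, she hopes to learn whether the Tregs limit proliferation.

**1. Could working Tregs look ineffective in this sample?**

Yes. Divided responders leave control nodes, while antigen-specific Tregs appear to hold them back. A suppressed node can therefore contain more responders, with dimmer dye. Precursor-corrected indices also miss the emigrants.

**2. What should she collect instead?**

She should take the auricular node, spleen, ear and a distant node on days 3, 4 and 5, using at least three to five mice per group each day. A responder-only pilot should confirm that these days span early division through falling node counts. Each sample needs an absolute responder count excluding Tregs, a dye profile, and Annexin V and viability stains.

**3. Which findings would answer her question?**

Less dilution and lower counts across sites, without extra death, support suppressed division. Extra divided cells in the node with fewer in spleen and ear suggest retention. Retention is inferred from limited evidence in infection, so she can check by giving additional groups, with and without Tregs, daily FTY720 from just before immunization to block exit.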